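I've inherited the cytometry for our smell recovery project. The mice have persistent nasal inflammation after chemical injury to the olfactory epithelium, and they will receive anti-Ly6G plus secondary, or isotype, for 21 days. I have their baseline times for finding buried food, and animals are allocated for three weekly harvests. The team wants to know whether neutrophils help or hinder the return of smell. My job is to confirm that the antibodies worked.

What would count as working? The nose holds both Siglec-F+ and Siglec-F− neutrophils, and a long course may keep the first down while missing many of the second. Suppose controls had equal numbers and I lost all of one kind and none of the other. I'd report 50% depletion, which would describe neither.

So I need two answers per harvest. Blood won't provide them, as the Siglec-F+ cells sit almost entirely outside vessels. I'll use nasal digests, exclude cells labelled by intravenous anti-CD45, and gate on CD11b and intracellular Ly6G to get around surface masking. Then I'll split by Siglec-F against a fluorescence-minus-one tube.

My table will show frequencies and counts for both subsets and the total, plus 100 × (1 − treated mean / same-week control mean), calculated from counts, with confidence intervals.

I shouldn't presume the direction. Support is sparse, other groups' experience is mixed, and injury may behave differently, so I'll measure it. If smell recovers normally while one subset persists, I must tell the team that its role remains untested.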